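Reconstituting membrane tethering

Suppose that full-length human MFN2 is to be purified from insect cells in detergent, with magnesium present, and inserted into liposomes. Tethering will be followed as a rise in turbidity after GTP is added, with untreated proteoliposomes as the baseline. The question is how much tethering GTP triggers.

Untreated protein is not necessarily empty. Conventionally purified from E. coli, truncated human MFN2 retains nucleotide and is mostly dimeric, masking induced assembly, whereas truncated human MFN1 needs no remedy. Full-length protein from insect cells could go either way.

Measure GDP and GTP released from a denatured sample, and check oligomeric state, allowing for detergent. If nucleotide is present, try lysis and Ni-NTA in 1 M NaCl, then overnight dialysis in 800 mM NaCl, withholding magnesium until gel filtration. Measure again, and reconstitute the batch that proves empty.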